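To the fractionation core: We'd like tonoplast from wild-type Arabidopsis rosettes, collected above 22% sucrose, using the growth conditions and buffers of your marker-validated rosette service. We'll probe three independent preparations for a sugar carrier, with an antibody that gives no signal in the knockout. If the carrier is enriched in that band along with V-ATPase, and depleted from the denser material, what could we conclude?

Reviewers will ask first about antibody specificity, which your knockout answers.

The inference also leans on a fixed boundary to identify a fraction. Boundaries like that mislead when they're set on one material and applied to another with different properties. In Salicornia bigelovii shoots, tonoplast lies at an estimated 26–31% sucrose, so our upper band would miss most of it.

Your request involves no such transfer. The species, tissue, growth conditions and buffers are those for which the light cut was validated, so we'll run the standard preparation.

Consistent enrichment in all three would let you report that the carrier co-fractionates with tonoplast, supporting a vacuolar membrane location. As with any enriched fraction, it wouldn't prove that the carrier resides there exclusively. Please send the rosettes as planned, and we'll collect above 22%.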